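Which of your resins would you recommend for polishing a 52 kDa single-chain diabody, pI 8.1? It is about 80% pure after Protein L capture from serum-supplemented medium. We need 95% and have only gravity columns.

I'd use a strong cation exchanger such as SP Sepharose Fast Flow, which runs well by gravity. I don't have a particular supplier's range to refer to, but any equivalent SP resin should do. At pH 6 your diabody should bind, while albumin, the likeliest contaminant, mostly passes through.

- Exchange the sample into 20 mM MES, pH 6.0, with about 25 mM NaCl, testing a little first for precipitation.
- Use 1 mL of resin for up to about 10 mg of protein, and wash with ten column volumes of the same buffer.
- Elute with 50, 100, 150, 200, 300 and 500 mM NaCl, about five column volumes each. Keep the flowthrough, and pool fractions after running a gel.

If it binds poorly, drop to pH 5.5. If it dislikes low pH, try Q Sepharose in 20 mM Tris, pH 7.5, with 50 mM NaCl, collecting the diabody in the flowthrough while albumin binds. If it has a His tag, nickel resin is another good option.

Check what the other 20% is on reducing and nonreducing gels first. A 66 kDa band may yield to a longer Protein L wash with 0.5 M NaCl. Bovine IgG (150 kDa nonreduced) can also carry over, mainly from adult serum. If present, bind it to Protein G in PBS and collect your Fc-free diabody in the flowthrough. Bovine kappa dimers near 50 kDa may hide beside your product, even on size exclusion, so look for a 25 kDa band on reduction. Aggregates or similarly charged fragments may need a borrowed FPLC with Superdex 200, since gravity size exclusion won't resolve them well.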